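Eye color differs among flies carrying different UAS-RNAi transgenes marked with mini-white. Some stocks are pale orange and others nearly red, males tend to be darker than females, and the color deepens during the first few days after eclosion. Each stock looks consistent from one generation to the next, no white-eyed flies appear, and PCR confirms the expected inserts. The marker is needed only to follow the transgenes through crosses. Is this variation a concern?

No, this is normal mini-white behavior, and you can carry on with your crosses. Each thing you've noticed has an ordinary explanation:

- Stocks differ because mini-white is sensitive to the surrounding chromatin, so the insertion site sets the shade. Vector design and copy number also contribute, with homozygotes usually darker than heterozygotes.
- Males are often darker because mini-white retains some dosage compensation, especially when inserted on the X.
- Color deepens because pigment keeps accumulating for the first few days after eclosion.

With stable colors, no white-eyed flies and the expected PCR products, there is nothing more to check. Shade isn't a reliable guide to knockdown strength either, so there is no reason to favor the redder lines.

When scoring, remember that progeny with one copy may be paler than the parent stock. Newly eclosed females from the palest lines can look almost white, so keep a white-eyed fly of the same age beside them, or hold your virgins for a day or two before sorting by color.

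The marker also needs a white mutant background to be visible, and most Gal4 drivers carry mini-white too, which can mask a pale insert. When combining transgenes, follow them by selecting against marked balancers such as CyO or TM6B, which is more dependable than judging shades.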